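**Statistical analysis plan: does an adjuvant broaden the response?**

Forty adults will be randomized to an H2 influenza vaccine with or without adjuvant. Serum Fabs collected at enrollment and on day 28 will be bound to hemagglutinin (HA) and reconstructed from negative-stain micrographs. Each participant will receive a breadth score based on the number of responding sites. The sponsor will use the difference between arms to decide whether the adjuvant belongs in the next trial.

**Rationale.** A score taken from H2 alone could undercount responses. After H2 vaccination, human Fabs can become detectable at a site on H1, a subtype nearly all adults have met, and go undetected at that site on H2. The evidence extends to only one epitope in one donor. We will nevertheless use both antigens, because an adjuvant that boosted such a site would otherwise get no credit for it.

**Procedure.**

1. Each participant will contribute four complexes, covering both visits on both H2 and H1. The same H1 protein, chosen to represent earlier exposure, will be used in both arms.
2. Each tube will contain 500 μg of papain-digested IgG and 10 μg of one HA, incubated for 16–20 hours at room temperature.
3. Complexes will be purified by size exclusion, applied to grids at about 20 μg/mL, and stained with 2% uranyl formate.
4. Analysts blinded to arm will pick 100,000–400,000 particles per complex and classify them in 2D and 3D.
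5. Day 28 will be compared with enrollment within each antigen. Sites seen on H2 will stand regardless of the H1 result.
6. A site newly seen only on H1 will be tested in the paired sera by quantitative competition on H1. It will count only if that assay shows a rise, since new visibility does not itself prove boosting.
7. The score will be the number of newly detected H2 sites plus confirmed H1-only sites, with equivalent sites counted once.

**Reporting.** Two antigens do not guarantee a complete map, so the endpoint will be named "detected breadth". Sites absent from H2 will be tabulated as undetected and will not be described as unboosted. The adjuvant recommendation will use the between-arm difference in the combined score, with its confidence interval.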